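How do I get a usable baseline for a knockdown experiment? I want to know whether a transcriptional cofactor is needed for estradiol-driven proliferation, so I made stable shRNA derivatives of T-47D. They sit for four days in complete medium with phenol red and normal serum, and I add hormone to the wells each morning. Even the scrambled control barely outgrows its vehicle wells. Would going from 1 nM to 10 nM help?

Best answer: Probably not, because your morning additions never take anything out. Medium conditioned by breast cancer cells suppresses their estradiol response, which can produce a flat baseline without background estrogen being saturating. Neither more hormone nor extra medium clears it.

Plate both derivatives thinly, around 10,000 cells/mL. Once they have attached overnight, aspirate fully and refill with warm, fresh medium containing 1 nM estradiol or matched vehicle. Make the same full swap daily until readout. Stocks differ, so verify stimulation of the scrambled control by cell counts before judging the knockdown.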